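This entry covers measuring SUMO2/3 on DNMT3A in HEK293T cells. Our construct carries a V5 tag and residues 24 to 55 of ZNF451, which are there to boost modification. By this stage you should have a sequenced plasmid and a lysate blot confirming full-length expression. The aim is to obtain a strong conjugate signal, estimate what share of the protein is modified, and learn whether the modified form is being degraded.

1. **Keep MG132 out of routine cultures.** Protecting conjugates from the proteasome sounds helpful, but it can reduce modification by this module. The probable, unproven reason is that SUMO2/3 becomes stuck on other proteins.
2. **Mutate both SUMO-interacting motifs for the inactive control.** A single mutant can look dead in vitro yet work in cells.
3. Express the fusion and control for 24 to 48 hours. Include unfused DNMT3A for a baseline and noncleavable linear DNMT3A-SUMO2 for calibration, both tagged with V5.
4. Give a parallel well 5 µM ML792 for four hours. This blocks the SUMO E1, so true conjugates should vanish.
5. Lyse in cold Tris-buffered saline with 1% Triton X-100, 0.1% SDS, 5 mM EDTA, protease inhibitors and 20 mM N-ethylmaleimide. The last ingredient stops SUMO proteases from stripping the target.
6. Immunoprecipitate with anti-V5 and blot for V5 and SUMO2/3, because whole lysate can conceal modification.
7. Calculate R = SUMO2/3 signal / V5 signal, then divide by the standard's R to estimate the modified fraction. Molecules bearing several SUMOs push this estimate upward.
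8. Examine degradation in separate wells given vehicle, MG132 (20 µM, four hours), cycloheximide (30 µg/mL, begun 30 minutes earlier) or both. Cycloheximide removes new synthesis from the comparison. Record R, total fusion, ubiquitin conjugates and free SUMO2/3, using a gel that retains small proteins.
9. Suspect SUMO depletion if R and free SUMO drop while total fusion stays level. Inspect the pellet or a hot SDS lysate, since insoluble conjugates could mimic a loss.
10. Let that comparison decide whether you ever use MG132. The evidence for a decrease is slim, does not cover DNMT3A, and varies between labs. A target that truly undergoes SUMO-dependent degradation may accumulate with the drug.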